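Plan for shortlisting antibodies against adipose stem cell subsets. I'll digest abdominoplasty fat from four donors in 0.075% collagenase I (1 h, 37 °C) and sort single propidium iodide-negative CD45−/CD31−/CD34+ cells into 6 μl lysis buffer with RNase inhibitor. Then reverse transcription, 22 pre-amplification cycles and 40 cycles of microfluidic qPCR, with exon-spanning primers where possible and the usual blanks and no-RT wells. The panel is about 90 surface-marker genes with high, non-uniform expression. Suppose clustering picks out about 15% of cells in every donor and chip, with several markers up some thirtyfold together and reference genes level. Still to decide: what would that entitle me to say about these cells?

My first question is whether the measurement could manufacture this group. Amplification noise and transcriptional bursts can make one gene jump in one cell, but thirtyfold is about five cycles, and here several genes move together across every donor and chip. Cell size or doublets would give much smaller differences and shift the reference genes too. With clean controls, a measurement artefact is unlikely.

Could the hour in collagenase have induced the pattern? Digestion does induce stress genes, so I would check whether the defining markers are known rapid responders, such as ICAM1. Without that signature, an existing difference between cells is the likelier explanation.

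I also can't assume that thirtyfold more message means thirtyfold more surface protein, since translation, turnover and epitope cleavage intervene. Some candidates may fail, but several large, coordinated differences make a good basis for a shortlist.

I would be entitled to say that the freshly isolated CD45−/CD31−/CD34+ fraction contains a reproducible, transcriptionally distinct subset of about 15%, with these genes as candidate surface markers. I could not yet call it sortable, stable or functionally distinct. I would test the antibodies by flow cytometry, then sort positive and negative cells and confirm the signature.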